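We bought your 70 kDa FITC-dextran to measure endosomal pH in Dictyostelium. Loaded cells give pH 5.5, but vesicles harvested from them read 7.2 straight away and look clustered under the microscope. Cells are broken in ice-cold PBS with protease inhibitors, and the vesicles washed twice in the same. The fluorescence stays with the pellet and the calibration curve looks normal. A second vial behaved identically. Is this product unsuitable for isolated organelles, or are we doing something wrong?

The product is suitable, and the likeliest problem is the PBS. Your cell reading and calibration show that the dye works, and its retention suggests the vesicles still hold dextran. Monovalent ions above roughly 25 mM, far below the level in PBS, can make these vesicles clump and lose acidity. Protons probably exchange for external cations, and the pump cannot replace them in the cold without MgATP.

Break and wash the cells in cold 210 mM sucrose, 20 mM HEPES, 6 mM K2SO4, 6 mM NaCl, 1 mM MgCl2 and 1 mM fresh DTT, with protease inhibitors. Adjust to pH 7.3 with Tris to avoid adding sodium or potassium. Wash the vesicles only once, ideally onto a dense cushion, and resuspend gently. Keep to this buffer throughout, because ATP may not restore lost acidity. For the assay, warm to 22 °C, add 1 mM ATP and read promptly.

Salt sensitivity varies between labs, so check pH and clumping in vesicles prepared side by side in PBS and sucrose, then add MgATP. Acidity that reverses with 1 to 5 µM nigericin confirms sealed vesicles.

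If both stay neutral, add an anti-fluorescein quenching antibody. Strong quenching means the dye is exposed, so use gentler breakage, such as one pass through a 5 µm filter. Little quenching points to an inactive pump, so try fresh ATP, 50 mM KCl in the assay only to support pumping, and a faster prep, testing the postnuclear supernatant before any pelleting.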